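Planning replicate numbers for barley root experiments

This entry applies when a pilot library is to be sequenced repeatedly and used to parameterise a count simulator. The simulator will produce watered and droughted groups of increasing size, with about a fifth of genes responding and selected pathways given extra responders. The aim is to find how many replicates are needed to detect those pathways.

1. Estimate the pilot's median dispersion in edgeR. Resequencing captures only technical noise, so expect less than 0.005.

2. Do not size an experiment from sample-permuting GSEA hits at dispersions up to 0.01. In such simulations, its default signal-to-noise analysis calls many unenriched pathways significant, even in large groups, so the tally overstates what you have detected.

3. Analyse those runs with unweighted preranked GSEA, supplying genes in signed score order and choosing the "classic" statistic. This avoids the false enrichment. Its sensitivity here is unknown, so count recovered target pathways separately from other hits.

4. Verify the principal pathways with camera, because permuting genes makes no allowance for co-expression.

5. Simulate again with dispersions from separately grown plants, since these are what you will sample. Near 0.3, permute samples if groups are large enough. Between 0.01 and 0.3, first submit a few batches of about 100 size-matched random sets. Retain sample permutation if next to none pass FDR < 0.05, and return to steps 3 and 4 if many do.

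6. Order the smallest number of replicates that reliably recovers the target pathways at plant-to-plant dispersion.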